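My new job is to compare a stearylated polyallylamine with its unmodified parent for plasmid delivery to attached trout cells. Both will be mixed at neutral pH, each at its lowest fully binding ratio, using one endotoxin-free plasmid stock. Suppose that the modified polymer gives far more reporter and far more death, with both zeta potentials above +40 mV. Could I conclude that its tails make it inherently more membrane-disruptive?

Plasmid contamination wouldn't explain the difference, because both arms share one clean stock.

What bothers me is comparing materials only at the edge of complete binding. There, one may form fine particles while the other forms lumps, which probably descend onto the cells and deliver more of everything.

If my modified polymer does that, I'd be crediting membrane chemistry for a difference in dose, and might abandon a carrier that is gentle at higher ratios.

Alkylated polyethylenimine with mRNA can aggregate at low ratios, becoming more toxic and more effective despite high charge and encapsulation. For my system that's just a lead to check. I'll size both preparations as used, then at two, four and eight times the ratio. Anything micron-sized I'll remix at pH 5.4 at fixed composition, with buffer-only and polymer-only controls. Smaller particles and better survival would implicate aggregation, though pH could have other effects. I'll compare the chemistries once both are dispersed.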